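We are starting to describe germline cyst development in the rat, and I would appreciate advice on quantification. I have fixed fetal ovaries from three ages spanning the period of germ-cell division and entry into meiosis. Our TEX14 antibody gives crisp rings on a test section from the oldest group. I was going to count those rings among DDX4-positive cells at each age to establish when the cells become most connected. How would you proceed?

Add RacGAP to the stain, use it to count the bridges, and record TEX14 separately as a sign of maturity. In mouse ovaries, TEX14 reaches bridges gradually, covering around half at E12.5 and most by E14.5. A similar lag in rats would make your youngest samples look poorly connected and could shift the apparent peak later.

The mouse evidence is limited and does not establish what happens in rats, so measure the lag yourself without borrowing a correction factor.

First confirm that nearly all your TEX14 rings also stain for RacGAP. Image at z-intervals of 0.5 µm or less. Without viewing TEX14, mark the RacGAP rings or bars that link two germ cells, ideally using a membrane stain to help exclude midbody remnants. Then inspect each for TEX14, treating patches as positive.

For every ovary, report RacGAP bridges divided by germ cells in the same volume, alongside the fraction carrying TEX14. Locate the peak from the first measure. If the second rises with age, TEX14 alone would have distorted your time course.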